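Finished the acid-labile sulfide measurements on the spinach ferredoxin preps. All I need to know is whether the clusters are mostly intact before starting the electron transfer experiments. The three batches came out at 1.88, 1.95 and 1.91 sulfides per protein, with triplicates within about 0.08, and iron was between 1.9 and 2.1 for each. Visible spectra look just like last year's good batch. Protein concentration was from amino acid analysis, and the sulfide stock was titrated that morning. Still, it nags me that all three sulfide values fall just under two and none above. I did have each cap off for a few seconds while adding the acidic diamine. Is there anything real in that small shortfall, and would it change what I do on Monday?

Your clusters are mostly intact, and I'd start the electron transfer experiments on Monday as planned. Spinach ferredoxin should have two sulfides and two irons per protein, so your sulfide values are 94 to 98% of the expected figure. The iron and the visible spectra independently support the same conclusion.

The shortfall averages about 4%. It could be a small systematic bias, but these data can't distinguish that from a few percent of protein without a cluster, and neither would change your plans.

- All three batches share a sulfide calibration and a protein method. Even titration and amino acid analysis carry errors of a few percent, and a shared error moves every result in the same direction.
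- Sulfide assays tend to err low, because oxidation and escape both remove signal. A few seconds with the cap off could have cost a little, but your recovery shows that it wasn't much.
- Three results below two are hardly a pattern. Even with no bias, three values land on the same side of the true one a quarter of the time.

I wouldn't repeat the assay or rank the batches, since the differences between them are about the size of your triplicate spread. Keep the protein in single-use frozen aliquots, and use the spectra you already have as a baseline. If an aliquot behaves oddly later, a fall in its ratio of absorbance at 420 nm to that near 280 nm is a quick sign of cluster loss. All three preps are good to use.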